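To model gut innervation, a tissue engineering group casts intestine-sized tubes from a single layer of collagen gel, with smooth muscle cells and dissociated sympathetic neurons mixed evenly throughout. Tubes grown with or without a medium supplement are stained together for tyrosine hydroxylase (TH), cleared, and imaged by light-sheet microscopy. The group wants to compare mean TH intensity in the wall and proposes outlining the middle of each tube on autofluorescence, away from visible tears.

Use the proposed outline, and divide summed TH intensity by its volume.

**1. What would make that inadequate in real intestine?**
Dissected gut can lose its outer muscle and myenteric plexus almost invisibly, and bright mesenteric bundles can cling to it. It needs 3D surface inspection and trimming.

**2. Why are these tubes different?**
Each is one uniform layer, with no outer plexus to shed and no nerves arriving from outside.

**3. Should bright fibers stay in the measurement?**
Yes. They grew from the embedded neurons and belong to the signal being compared.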